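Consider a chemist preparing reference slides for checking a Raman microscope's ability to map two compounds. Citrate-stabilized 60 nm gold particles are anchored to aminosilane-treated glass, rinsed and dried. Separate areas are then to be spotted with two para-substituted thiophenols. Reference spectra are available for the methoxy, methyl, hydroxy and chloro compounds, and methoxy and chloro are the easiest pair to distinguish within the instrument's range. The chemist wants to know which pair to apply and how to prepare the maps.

The pair can be chosen directly from the spectra, so methoxy and chloro are suitable.

An additional criterion applies when citrate gold must remain suspended during coating. Thiols displace citrate and weaken the repulsion between particles, especially when the substituent donates electrons. Reporters for suspensions are therefore shortlisted by strongly positive Hammett constants, a rule that would exclude methoxy. Here, however, the gold is anchored to glass before it meets any thiol. There is no suspension to lose, and excluding donors would only discard useful spectra.

Apply each thiol as a dilute solution in ethanol, keeping the spots well apart and the slide covered to limit evaporation. Allow the layers to form, rinse away unbound thiol without washing one spot across the other, and dry the slide. Record spectra at several positions in each spot, since enhancement varies across a particle film. Use a laser power low enough that repeated spectra agree. Finally, subtract the baseline and map one distinctive band for each compound, using an untreated area of gold as the blank.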